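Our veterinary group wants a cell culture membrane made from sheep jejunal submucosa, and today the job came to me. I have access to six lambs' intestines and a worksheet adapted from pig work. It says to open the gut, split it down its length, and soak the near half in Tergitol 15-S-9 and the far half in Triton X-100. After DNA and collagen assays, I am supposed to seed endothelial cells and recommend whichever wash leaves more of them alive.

Before cutting anything, I need to look across each sheet for different regions and make sure both washes get each kind. Pig jejunal submucosa has smooth and wrinkled bands that a lengthwise split can separate. A week after seeding, endothelial survival can be some forty percentage points better on the smooth band, which can outweigh the detergent effect. DNA, collagen and histology can all look alike regardless.

That knowledge rests on limited pig work. I cannot assume that sheep match it, or borrow a correction factor. But if they do have such bands, following the worksheet could repeat one bias six times. My plan is as follows.

1. I will strip the serosa and photograph the full width, labeling regions by appearance. The mesenteric border is not an established guide.
2. I will cut along any boundary and measure thickness and native DNA to support my labels. If I see none, I will still track near and far halves separately.
3. I will divide each region or half from each lamb between both detergents at random.
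4. I will seed all pieces alike and carry cultures through at least day 7, since the early leader may fall behind.
5. Within each region, I will calculate Tergitol viability minus Triton viability for every lamb. With six lambs, the 95% interval is the mean difference ± 2.571 × s / √6, where s is the standard deviation of the differences. I will combine regions only if their differences agree.
6. I will compare regions under the same detergent to learn whether sheep have a regional effect at all.
7. I will check that the ranking holds across lambs and fits the cell spreading I see. Any mechanical tests will be separated by region and direction.

My recommendation will name both the wash and the tissue it was tested on.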